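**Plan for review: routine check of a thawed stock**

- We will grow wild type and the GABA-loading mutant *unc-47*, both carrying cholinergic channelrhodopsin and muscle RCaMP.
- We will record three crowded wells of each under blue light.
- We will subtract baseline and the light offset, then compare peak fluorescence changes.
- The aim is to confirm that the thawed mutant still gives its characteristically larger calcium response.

**Review:** Peak-only scoring causes trouble when it is used to declare acetylcholine release normal. Severe cholinergic loading or priming mutants can match the wild-type peak, and may reveal themselves only through an earlier decline in two-minute, peak-normalised traces.

The loading defect here concerns GABA, however, and it strengthens the calcium response to cholinergic stimulation. That increase in amplitude is precisely what this stock check is meant to confirm, so peak height is the right measure. Keep worm numbers and illumination matched, and run the plan as written.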